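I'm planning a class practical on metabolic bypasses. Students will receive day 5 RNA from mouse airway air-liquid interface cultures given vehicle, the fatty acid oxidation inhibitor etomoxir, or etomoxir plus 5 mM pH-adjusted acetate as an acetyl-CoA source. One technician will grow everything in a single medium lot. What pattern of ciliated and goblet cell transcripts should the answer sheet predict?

Inexperienced hands won't spoil the cultures, because your technician grows them all. But the bypass compound appears only alongside the inhibitor. Where two treatments can each cause the same defect, their combination cannot show whether one has relieved the other. Your students may see low markers in both treated groups and wrongly rule out an acetyl-CoA shortage.

Even pH-adjusted, 5 mM acetate or citrate can stop these cells differentiating, with feedback on oxidation one possible reason. Reports are mixed, so pilot acetate alone before writing the answer sheet or buying a metabolite assay. Reduce the dose if it suppresses the markers.

Also pilot inhibition of SLC25A1 or ATP citrate lyase, asking whether restricted cytosolic acetyl-CoA production reproduces the defect. Ciliation around day 10 may fall. Don't teach an unchanged result as a negative until you have confirmed depletion and tried knockdown or BMS-303141.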